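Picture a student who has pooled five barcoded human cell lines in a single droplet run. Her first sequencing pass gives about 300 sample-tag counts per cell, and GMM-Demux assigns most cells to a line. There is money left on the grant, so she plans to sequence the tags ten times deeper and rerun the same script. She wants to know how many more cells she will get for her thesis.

She may get fewer. Beyond an optimal depth, GMM-Demux and HTODemux increasingly mistake singlets for doublets. About 100 counts per cell usually suffices, unless the library is noisy. So before spending anything, she should run demux_tags or deMULTIplex2 and compare called doublets with the between-sample rate her chip loading predicts. The evidence is limited, but downsampling her reads will show whether overcalling has begun. And after any switch, look for the opposite errors. Relaxed hashedDrops and hashSolo can let doublets through, and default hashedDrops can leave good cells unassigned.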